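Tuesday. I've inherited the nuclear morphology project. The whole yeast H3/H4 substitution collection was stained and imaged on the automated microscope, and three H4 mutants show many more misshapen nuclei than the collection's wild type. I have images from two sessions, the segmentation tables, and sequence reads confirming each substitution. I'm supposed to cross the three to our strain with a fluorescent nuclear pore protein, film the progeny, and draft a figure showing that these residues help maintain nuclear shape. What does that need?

The routine would be to streak the three stocks, image them once more and set up the matings. But more images only describe the same stocks, and the reads say nothing about ploidy or mutations elsewhere. A stock that had gone diploid would keep its markers and mate, leaving me with a triploid and lots of dead spores. Using a microscope doesn't protect me from any of that.

My order of work will be as follows.

1. I'll measure DNA content by flow cytometry beside known haploids and diploids before mating anything. If the cytometer is booked, I'll dissect pilot crosses to wild type beside a control cross and watch for death across all genotypes.
2. For an early look, I can put each allele on a plasmid into a haploid lacking both H3-H4 loci and remove the covering wild-type plasmid. Normal nuclei wouldn't settle it, because extra copies could hide a defect.
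3. Most of my effort goes into remaking the alleles, even if the stocks prove haploid. I need a haploid with one H3-H4 locus replaced by a different marker and the other intact. I'll transform in each marked cassette, select its marker, screen for loss of the resident one, and confirm by flanking PCR and sequencing.
4. I'll then cross in the second locus deletion and the pore tag. The wild-type cassette gets identical treatment.
5. I'll check ploidy again, freeze promptly, and image several independent isolates per allele. I should record growth too, since a rebuilt mutant could be sicker than the original.
6. Finally, I'll see whether misshapen nuclei segregate with the allele.

All three might reproduce, as the evidence for such discrepancies rests on only a few selected mutants. If one doesn't, I can't automatically blame ploidy, because background or acquired mutations could also explain it. For now, the legend will say only that three library strains have misshapen nuclei.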